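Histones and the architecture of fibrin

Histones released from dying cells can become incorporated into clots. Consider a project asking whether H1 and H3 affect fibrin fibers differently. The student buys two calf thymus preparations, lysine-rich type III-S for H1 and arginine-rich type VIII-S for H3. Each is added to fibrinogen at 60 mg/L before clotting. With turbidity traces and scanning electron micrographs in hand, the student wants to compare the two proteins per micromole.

This design compares H1 variants with a mixture of core histones. "Arginine-rich" describes amino acid content, a property H4 shares with H3, and the core histones purify together. Expect H4 and H2 variants to dominate type VIII-S, so that even "H3-enriched" is unsafe.

The essential repair is to add clots made with recombinant or individually purified H3. The existing treatment should be reported as 60 mg/L mixed core histones, with its lot number.

Before assigning any molarity, determine composition by tryptic LC-MS/MS, grouping variants into families and counting shared peptides once. Confirm it by 15% SDS-PAGE or quantitative immunoblotting against purified standards, since short H3 peptides can be undercounted. Variation among lots is not established, so these measurements take precedence over expectation. For an H3 mass fraction f:

H3 (µM) = f × total mg/L ÷ 15.3

If f were 0.10, the clots would contain 0.39 µM H3, a tenth of the assumed dose.

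Neither the traces nor the micrographs establish identity. Type VIII-S can thicken or thin fibers, and its turbidity may or may not resemble that produced by H1.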